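Whatever you attach to a protein becomes part of what its neighbours encounter, and may change how they interact. Take the A2A adenosine receptor. Hang a bulky purification tag on its cytoplasmic tail, and it binds antagonists normally but responds poorly to agonists. The tag probably gets in the way of its G protein.

Or take proteins that bacteria transfer into host cells, which we track by fusing them to an enzyme. With the enzyme at the wrong end, an abundant protein can seem not to be transferred, possibly because its folding or signal is disturbed. Each time, a reassuring check coexists with altered behaviour.

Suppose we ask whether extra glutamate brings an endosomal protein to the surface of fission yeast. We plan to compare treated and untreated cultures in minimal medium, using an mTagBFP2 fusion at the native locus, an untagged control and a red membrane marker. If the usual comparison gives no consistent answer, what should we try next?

Again one fusion represents the protein, and a tag's effects can slip past checks aimed at something else. Our fluorophore is the attachment, and our two controls are the reassurance, though they only exclude autofluorescence and locate the signal.

In budding yeast, many mTagBFP2 fusions show spurious plasma membrane rings that appear and vanish between experiments. The cause is unknown, and in fission yeast this is only a suspicion. If it happens here, picking our best day could give us an imaginary glutamate response.

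In my first two examples you would move the tag, but here you should replace it. Use GFP, holding promoter, linker, terminus and copy number constant. Image both fusions, treated and untreated, on at least three days, and score each day alone. Real relocalization should track glutamate with both tags, whereas rings confined to mTagBFP2 would point to an artifact.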